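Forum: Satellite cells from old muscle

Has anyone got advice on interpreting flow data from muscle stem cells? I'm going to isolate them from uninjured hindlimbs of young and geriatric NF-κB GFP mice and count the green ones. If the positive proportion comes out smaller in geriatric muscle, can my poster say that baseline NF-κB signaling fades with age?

That headline could have the direction backwards. In blood stem cells of one NF-κB GFP mouse line, the positive proportion falls with age, yet independently measured endogenous readouts rise. Whether muscle shares this mismatch isn't established.

Sort total satellite cells fresh at both ages, noting percent GFP+, and measure phospho-p65 and several NF-κB target transcripts, Il6 included. Opposite trends mean your count is insufficient by itself. Induction or replating tests help characterize a reporter but won't prove why positives dwindle. Let the combined endogenous readouts choose your headline.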